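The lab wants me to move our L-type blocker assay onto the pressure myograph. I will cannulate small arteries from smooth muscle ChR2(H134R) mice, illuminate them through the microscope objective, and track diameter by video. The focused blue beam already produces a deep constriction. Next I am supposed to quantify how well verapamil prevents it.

Reading diameter leaves the underlying problem intact: an intense beam can constrict a vessel despite blocked L-type channels, apparently through calcium entering via ChR2. Verapamil would look falsely weak.

These optics need their own calibration. I'll measure irradiance at the artery and collect plateau constrictions from dim to bright, with and without 1 µM nifedipine, each relative to its own dark diameter. Then I'll work below the brightest setting where nifedipine leaves at most 5% of control constriction. Strong light also makes the cells alkaline, so anything over 0.1 mW/mm² requires confirming steady intracellular pH.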